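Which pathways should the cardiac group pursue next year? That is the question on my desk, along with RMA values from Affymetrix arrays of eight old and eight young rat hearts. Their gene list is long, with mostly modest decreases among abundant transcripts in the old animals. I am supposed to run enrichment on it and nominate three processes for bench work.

Small changes sharing a direction and an intensity range catch my attention. RMA can leave skew that produces exactly this pattern. Since ribosomal and mitochondrial transcripts tend to be abundant, enrichment could turn that artifact into a persuasive aging story.

I'll therefore graph old-minus-young log2 means against their average and highlight the hits. If the entire cloud curves off zero and carries them along, the list needs rebuilding.

With controls excluded, I'll rank the N probe sets in each heart, calculate rank variances over all sixteen, and shed the most variable (N − 5000)/4. Four passes, each freshly ranked, leave one shared set of 5,000. The baseline r for any probe set is its mean after trimming a quarter from each end. Each heart's values x then become x − f(A), where A = (x + r)/2 and f is a span-0.25 lowess fit of x − r on A. Only the shared set enters the fit, since using everything could erase a real decline.

Once the graph is level, I'll retest and run enrichment on both lists. Pathways that disappear aren't proven false, but I'll nominate from those the corrected data support.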